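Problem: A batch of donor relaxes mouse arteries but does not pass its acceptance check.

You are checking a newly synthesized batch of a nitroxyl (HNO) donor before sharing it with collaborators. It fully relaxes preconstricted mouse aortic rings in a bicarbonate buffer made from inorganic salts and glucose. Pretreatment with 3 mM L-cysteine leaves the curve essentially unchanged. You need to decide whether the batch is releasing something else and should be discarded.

Such curves can arise either because relaxation does not depend on extracellular HNO or because cysteine is failing to intercept it. In chelator-free buffer, even Angeli's salt, the reference HNO donor, can escape inhibition by millimolar cysteine added minutes earlier. EDTA restores the inhibition. Copper-dependent conversion of HNO to nitric oxide (NO) is the likely explanation, but it is unconfirmed. The evidence is limited to one donor in rat mesenteric arteries, so keep the batch while you check mouse aorta yourself.

1. Remake the buffer with about 26 µM EDTA and use it throughout. This is the most important change.
2. Record full curves to the batch and to Angeli's salt in parallel, each alone and five minutes after adding 3 mM cysteine. Repeat the reference donor for every strain or disease group, since one group cannot validate another.
3. Calculate ΔpEC50 = control pEC50 − pEC50 with cysteine, and fold shift = 10^ΔpEC50. Report ΔpEC50 and the change in maximum with confidence intervals. Accept either a rightward shift or a depressed maximum as inhibition.
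4. Read the Angeli's salt result first. If neither it nor the batch is inhibited, the assay has failed, and you should check whether the EDTA is sufficient. If only Angeli's salt is inhibited, the batch is probably not acting through extracellular HNO. If both are inhibited, the result supports HNO release, although it cannot establish identity because cysteine can inhibit sulfide donors too.
5. Look for NO in separate rings by adding 100 µM hydroxocobalamin 15 minutes beforehand. The NO donor DEA/NO should shift roughly four- to eightfold. A batch that resists hydroxocobalamin does not validate the cysteine test, and ODQ cannot settle the matter because it reduces responses to both species.

Log the original check as inconclusive, together with its buffer recipe.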